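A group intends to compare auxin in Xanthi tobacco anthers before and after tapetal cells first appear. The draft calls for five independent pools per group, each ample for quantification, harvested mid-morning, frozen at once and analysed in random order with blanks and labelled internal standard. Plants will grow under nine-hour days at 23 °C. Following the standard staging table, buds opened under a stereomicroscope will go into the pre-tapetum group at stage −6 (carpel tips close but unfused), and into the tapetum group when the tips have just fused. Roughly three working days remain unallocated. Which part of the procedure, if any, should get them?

Five independent pools, a fixed harvest time, immediate freezing and a labelled standard cover biological variation, daily rhythms, degradation and extraction losses. Random order and blanks cover drift and contamination. With ample material in every pool, more work on the assay would buy little.

What actually puts an anther in one group or the other? The comparison concerns a cell layer inside the anther, but the sorting depends on the carpel. A stereomicroscope shows whether carpel tips have fused, but not whether tapetal cells exist. That link comes entirely from the staging table.

Can the link be assumed for Xanthi under nine-hour days at 23 °C? Floral organs develop in broad coordination, which would suffice for widely separated stages. These groups, however, sit immediately on either side of one event, and cultivar or growing conditions could shift carpel fusion slightly relative to anther wall formation. Even a small offset could mean that both groups already have tapetal cells, or that neither does. The table may hold, but nothing described establishes that.

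Would the auxin results expose such a mistake? They would not, because every pool would share it. Tight replicates could show a convincing difference, or a convincing lack of one, across the wrong transition, and extraction would destroy the anatomical evidence.

I would give the three days to sectioning anthers from plants grown under the intended conditions, before collecting the pools. Score several buds per class exactly as planned, include slightly younger and older ones, and record their lengths. Use a rapid fixation and embedding schedule, then have the stained transverse sections read for a tapetal layer by someone unaware of the carpel scores.

If tapetal cells are absent at stage −6 and present just after fusion, harvest as drafted. If the transition falls elsewhere or the classes overlap, move the collection windows to the carpel appearances or bud lengths that do bracket it in the sections.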